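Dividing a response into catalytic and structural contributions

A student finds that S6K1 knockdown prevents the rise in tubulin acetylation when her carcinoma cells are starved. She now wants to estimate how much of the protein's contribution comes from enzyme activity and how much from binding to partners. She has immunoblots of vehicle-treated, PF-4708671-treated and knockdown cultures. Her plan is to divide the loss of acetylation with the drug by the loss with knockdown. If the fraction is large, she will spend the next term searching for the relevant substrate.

Examine Thr389 on S6K1 before calculating any fraction. The calculation assumes that the drug removes catalysis and leaves the protein otherwise unchanged. In fact, PF-4708671 makes the inactive kinase hyperphosphorylated at this site, whereas stress that suppresses mTORC1 leaves it dephosphorylated.

The distinction matters because the phosphorylated form reportedly favors the nucleus, while the dephosphorylated, cytoplasmic form is thought to support acetylation. The drug may therefore remove a structural function along with the catalytic one. It is expected to lower acetylation even in fed cells, and the student's fraction could approach one without any substrate being involved.

A sound decision takes five steps.

1. Tabulate S6K1 phosphorylation, activity, abundance and location under each treatment, marking what is unknown.
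2. Collect a dose series at about three hours and a time course at about 10 µM, with matched vehicle and a separate starved culture. Measure phospho-Thr389, phospho-S6, acetylated tubulin and all three total proteins in the same lysates.
3. Express acetylation as the treated acetylated-to-total tubulin ratio divided by the control ratio. With the drug, look for falling acetylation and phospho-S6 beside rising phospho-Thr389. With starvation, look for rising acetylation and a fall in both phosphorylation signals. Phospho-S6 is the measure of inhibition.
4. Restore wild-type, kinase-dead, non-phosphorylatable or phosphomimetic S6K1 to depleted cells at comparable levels, allowing for compensation by S6K2. Rescue by the kinase-dead protein would argue against a substrate search.
5. Apply the drug to S6K1-deficient cells to look for off-target action, and measure nuclear and cytoplasmic S6K1 to test for relocation.

The outcomes of the variant and location tests are open. The need for S6K1 is better supported than the drug effect, which has little evidence behind it and no established magnitude. The student should report her fold changes, drop the fraction, and let the rescue experiments guide next term's work.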